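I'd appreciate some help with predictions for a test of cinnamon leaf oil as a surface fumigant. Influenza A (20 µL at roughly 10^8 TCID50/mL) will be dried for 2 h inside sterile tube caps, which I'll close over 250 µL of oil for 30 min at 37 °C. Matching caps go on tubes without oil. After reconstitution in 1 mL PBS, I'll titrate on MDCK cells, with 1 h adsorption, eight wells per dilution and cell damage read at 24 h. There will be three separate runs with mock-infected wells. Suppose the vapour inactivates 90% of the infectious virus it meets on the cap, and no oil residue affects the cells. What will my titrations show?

My first thought is that two hours of drying could itself inactivate much of an enveloped virus. Each cap receives about 2 × 10^6 TCID50, so perfect recovery into 1 mL would give 10^6.3 per mL. As a rough estimate, drying, warming and incomplete recovery might cost one to two logs. But the oil-free caps suffer the same losses, and the vapour removes 90% of whatever survives, so the ratio is preserved. Drying would only spoil the comparison if it pushed the treated samples down to the detection limit, roughly 10 to 100 TCID50/mL. That would take a loss of three to four logs, which seems unlikely.

I also wonder about reading at 24 h. Wells receiving only a few infectious particles may not show damage yet, even with the usual trypsin in the medium, so I expect apparent titres below those of a three-day reading. Still, a tenfold weaker sample reaches the same visible threshold one tenfold dilution earlier, so both endpoints shift together. This uses up some headroom, but probably not all of it, and I could reread the plates at 72 h if damage were sparse.

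So I expect your oil-exposed caps to titrate about 1 log10 below the matching controls, a roughly 90% reduction, with healthy mock wells. Controls might read roughly 10^3 to 10^5 TCID50/mL, with treated samples tenfold lower and still detectable. With eight wells per dilution, individual runs could show differences of roughly 0.5 to 1.5 logs.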